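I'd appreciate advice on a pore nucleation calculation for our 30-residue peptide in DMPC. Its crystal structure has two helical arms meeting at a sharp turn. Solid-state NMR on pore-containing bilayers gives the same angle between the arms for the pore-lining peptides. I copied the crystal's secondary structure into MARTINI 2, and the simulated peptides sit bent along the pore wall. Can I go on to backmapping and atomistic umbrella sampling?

Yes, proceed with the turn in place. A copied hinge misleads when peptides should span the membrane as continuous helices but become trapped in U shapes, inflating the pore free energy. Your NMR shows the sharp bend within pores, so your assignment already describes the relevant state. Equilibrate each window for 500 ns, backmap and sample as planned, with three replicas and a bare control. Experience with these preparations is mixed between groups, so verify that the angle between the arms matches your measurement before and after conversion.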